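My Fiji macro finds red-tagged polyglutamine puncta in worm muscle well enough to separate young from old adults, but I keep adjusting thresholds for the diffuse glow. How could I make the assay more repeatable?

Remove the glow before thresholding, then use one rule for every image.

1. Fix exposure, illumination, z-spacing and body region, avoiding saturation in the oldest worms.
2. Apply a Gaussian blur of about one pixel, then Subtract Background with a radius just larger than your biggest punctum.
3. Within a muscle outline, set the threshold as a multiple of that worm's median intensity before subtraction, which compensates for expression differences. Keep size limits constant.
4. Tune against blind hand counts of about ten worms per age, check on a separate session's images, and lock the settings.

If touching puncta merge and you only need counts, try Find Maxima. If the glow is too patchy, train Labkit or ilastik. Record diffuse intensity too, since it can fall with age and lower your threshold.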